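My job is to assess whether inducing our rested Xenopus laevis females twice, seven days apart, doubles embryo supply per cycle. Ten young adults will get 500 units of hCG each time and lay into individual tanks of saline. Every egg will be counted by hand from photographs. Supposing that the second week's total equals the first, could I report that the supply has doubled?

The obvious objection is that swollen jelly distorts estimates of clutch size, but we'll be counting individual eggs.

My difficulty is that I'd be measuring the raw material and making a claim about the product. That only works if the conversion rate stays fixed, which can't be assumed when a source is called on again soon after use.

Here the conversion is from egg to cleaving embryo. Matching totals are just what I should expect, because one ovulation doesn't measurably limit the next. Any loss is more likely to lie in fertilisability, which my photographs would miss, so I would probably overstate the gain.

I could report twice the eggs, and no more. For embryos I'll provisionally put second-week cleavage at 0.65 times the first, making the two sessions worth about 1.7 single ones. That unexplained drop rests on weaker evidence than the steady egg count, and may be milder. To get our own figure, I'll score about 200 inseminated eggs per female in both weeks over several cycles, including rested females with the same sperm on each second date.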